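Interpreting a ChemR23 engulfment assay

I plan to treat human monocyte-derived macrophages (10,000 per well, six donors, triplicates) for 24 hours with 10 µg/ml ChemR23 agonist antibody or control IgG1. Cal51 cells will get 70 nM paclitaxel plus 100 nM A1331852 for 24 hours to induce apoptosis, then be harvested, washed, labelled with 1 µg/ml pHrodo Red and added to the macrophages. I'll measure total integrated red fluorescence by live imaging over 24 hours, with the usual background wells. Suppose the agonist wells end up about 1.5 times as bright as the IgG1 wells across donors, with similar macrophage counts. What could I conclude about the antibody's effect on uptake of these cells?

pHrodo Red is dim at the neutral pH of culture medium and brightens when labelled material reaches acidic phagosomes. After background subtraction, integrated red fluorescence therefore tracks how much Cal51 material the macrophages have taken into those compartments.

Might some targets glow without being eaten, or be eaten without being apoptotic? To create your difference, that would have to favour the agonist wells, yet both arms receive the same washed, labelled preparation. Fluorescence from free targets is low and shared, so any left after subtraction would pull the ratio towards one. Paclitaxel combined with BCL-XL inhibition is also a strong apoptotic stimulus, and surviving, unopsonised cells are generally poorer targets than dying ones. Any survivors that are engulfed still count as uptake of this preparation. Their contribution would matter for a claim that the antibody acts selectively on apoptotic cells, but your question does not depend on that.

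You could conclude that the ChemR23 agonist increases macrophage uptake of these drug-treated Cal51 cells, giving about 50% more engulfment signal than control IgG1 at the end of the 24-hour assay. Similar macrophage counts mean that this reflects more uptake per macrophage on average. Average the triplicates within each donor, compare the six paired values, and report the fold change with its confidence interval alongside the time courses.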